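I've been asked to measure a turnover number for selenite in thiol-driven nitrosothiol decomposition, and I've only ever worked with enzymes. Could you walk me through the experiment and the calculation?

Treat it as an enzyme assay with two substrates, but note that catalysis chemists use turnover number for total moles converted per mole of catalyst. The analogue of kcat is turnover frequency. One experiment can give both.

Start with fresh 0.5 mM GSNO and 2 mM glutathione in 50 mM phosphate, pH 7.4, with 0.1 mM EDTA to suppress copper catalysis. Hold it at 25 °C, protected from room light, add 1, 2, 5 or 10 µM selenite, and follow A334 in triplicate. Run controls without selenite, since thiol alone decomposes GSNO, and without GSNO, since selenite and thiol form absorbing products. From roughly 10 µM selenite, these can raise A334 again after its fall, so late readings undercount turnovers, and blanking may not correct this. If the trace rebounds, take the drop to the minimum as a lower bound and rely on the lower doses.

Convert the corrected absorbance loss to concentration using 922 M⁻¹ cm⁻¹, then divide by the selenite concentration. For example, a loss of 0.184 in a 1 cm cell is 200 µM, or 40 turnovers with 5 µM selenite. If that occurs linearly over 20 minutes, the frequency is 2 per minute. Use the early linear slope, and check that it scales with selenite.

For the lifetime turnover number, keep replenishing GSNO and thiol until the rate falls to background. If it stays active, report a lower bound. Selenite is only a precursor of the active species, so quote results per total selenium, with both substrate concentrations.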